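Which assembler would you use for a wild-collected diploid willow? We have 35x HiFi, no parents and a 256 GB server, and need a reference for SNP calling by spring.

I'd use hifiasm. It needs no parents, handles heterozygous plants well, and should assemble a willow (typically 300 to 450 Mb) from 35x HiFi within a day on your server.

1. Run GenomeScope2 on 21-mer counts to estimate size and heterozygosity. Add Smudgeplot if ploidy hasn't been measured, since polyploid willows are common.
2. Run `hifiasm -o willow -t 32 reads.fastq.gz` and convert `willow.bp.p_ctg.gfa` to FASTA. Use this primary assembly as the reference, because including both haplotypes ruins mapping quality.
3. Check size, Merqury spectra and BUSCO. Willows retain an ancient genome duplication, so some duplicated BUSCOs are real. Use purge_dups only if the assembly is oversized and many contigs sit at half depth. If so, also check that hifiasm found the homozygous peak near 35x, and set `--hom-cov` if it didn't.
4. Remove organelle contigs and screen for contaminants with FCS-GX or BlobToolKit, then add back one chloroplast and one mitochondrial assembly to catch those reads. Skip polishing.

Contigs are enough for SNP calling. If you want chromosome coordinates, RagTag against Salix purpurea or a closer relative is quick, while Hi-C is better if rearrangements matter.

Record the tree's sex if you can, and mask repeats and the sex-linked region when filtering SNPs, as both generate false calls.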